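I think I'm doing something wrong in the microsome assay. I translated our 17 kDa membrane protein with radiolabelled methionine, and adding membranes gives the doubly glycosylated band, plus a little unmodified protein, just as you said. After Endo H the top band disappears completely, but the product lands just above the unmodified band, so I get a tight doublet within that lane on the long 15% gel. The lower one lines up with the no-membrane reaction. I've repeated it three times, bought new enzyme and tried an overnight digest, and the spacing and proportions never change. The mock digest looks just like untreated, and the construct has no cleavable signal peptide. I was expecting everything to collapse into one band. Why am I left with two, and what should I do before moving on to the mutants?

You aren't doing anything wrong, and that doublet is what a complete Endo H digest should give. Endo H cuts between the two GlcNAc residues at the base of each glycan, leaving one attached to the protein. With two sites, your product carries about 406 Da extra, or roughly 2.4% of a 17 kDa protein, which a long 15% gel can resolve.

The upper band is therefore protein that was glycosylated and then trimmed. The lower is the small fraction that was never glycosylated, which is why it matches the no-membrane reaction. Incomplete digestion would leave a singly glycosylated band about 2 to 3 kDa above unmodified protein, and should have changed with fresh enzyme or overnight incubation.

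You can go ahead with the mutants now. If you'd like confirmation for a figure, add a PNGase F lane to the first gel. Denature as usual, add NP-40 to 1% so the SDS doesn't inhibit the enzyme, and digest for one to two hours at 37°C in its own buffer. It removes the whole glycan, so the doublet should merge or narrow. It also converts each glycosylated Asn to Asp, which can itself alter mobility slightly, so don't chase a tiny remaining offset.

Run each mutant without membranes, with membranes and mock digested, and with membranes plus Endo H, keeping wild type on the same gel. Single-site mutants should run about halfway between the doubly glycosylated and unmodified bands before digestion. Afterwards, their doublet should have about half the present spacing and may not resolve. The double mutant should match unmodified protein throughout.

Quantify glycosylation from the mock lanes, where the bands are well separated, as glycosylated signal divided by the total for that protein. Use one batch of microsomes across the comparison, since efficiency varies between preparations.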